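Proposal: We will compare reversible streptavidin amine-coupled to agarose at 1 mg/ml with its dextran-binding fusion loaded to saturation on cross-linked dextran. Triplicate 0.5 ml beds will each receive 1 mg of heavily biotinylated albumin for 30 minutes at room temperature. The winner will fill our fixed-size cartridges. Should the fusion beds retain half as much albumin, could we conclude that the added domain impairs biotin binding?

Review: The measurement is a total per bed, while the conclusion concerns individual molecules. Passing from one to the other requires knowing how many molecules each bed contains, and saturating a support doesn't make that number equal to another support's. Changing the attachment can improve every ligand's performance while reducing the number that fit, probably because anchors and linkers consume surface.

Here, expect about 5 nmol of fusion tetramer per ml against 15 for the coupled protein. A fusion that binds half as much again per molecule would therefore give exactly the result you describe. You would declare the more efficient ligand damaged, and might spend months repairing its binding sites.

Please treat capacity as ligand density times albumins bound per ligand, and report both factors. Determine the immobilized ligand from what is offered and what remains unbound. Convert it to nmol of tetramer per ml of settled resin, using the whole fusion's mass, since milligrams flatter the heavier protein. Obtain bound albumin by subtracting flow-through and washes from input, then divide its moles by those of tetramer. A ratio near 1.5 for the fusion and 1 for the coupled protein would argue against impairment. For the cartridges, choose on the product, which should favour amine coupling about twofold.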